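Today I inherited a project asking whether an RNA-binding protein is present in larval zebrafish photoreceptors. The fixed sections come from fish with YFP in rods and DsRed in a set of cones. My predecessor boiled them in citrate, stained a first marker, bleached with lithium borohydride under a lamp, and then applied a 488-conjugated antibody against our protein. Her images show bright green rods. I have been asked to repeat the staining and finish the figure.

My instinct is that nothing could fluoresce after such rough handling, but that instinct comes from GFP, which boiling can quench. YFP and DsRed can survive both treatments. These rods might look just the same with no antibody at all, so I do not yet know whether they express the protein.

Other labs get differing results, and only a few lines underpin the warning, so I will check ours. I will take pictures of unstained sections, run the whole boiling and bleaching sequence, and take them again at the figure's exposure. Non-transgenic siblings treated alongside will define background.

Unless the reporters fade to that baseline, both 488 and 555 are taken for every round. That at least gives me rod and cone markers. I will put the target in far-red on fresh sections, in the first round, and leave the primary off a neighbouring section from the same fish. The figure can claim rod expression if far-red signal sits in YFP cells and is missing from that control.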